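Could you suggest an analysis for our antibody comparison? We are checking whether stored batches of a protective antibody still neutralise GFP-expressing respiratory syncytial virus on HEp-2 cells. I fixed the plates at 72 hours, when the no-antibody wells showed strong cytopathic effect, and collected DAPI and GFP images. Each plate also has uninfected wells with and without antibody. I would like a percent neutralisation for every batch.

Start by overlaying the channels in your no-antibody wells and looking for clustered nuclei without green signal. Fused cells can lose GFP as they die yet stay attached, so fluorescence alone could undercount your reference infection and make good antibody look weak. This is known from mouse hepatitis virus in L929 cells, and needs checking in your system.

Next, build a syncytium mask from DAPI alone. Keep large clumps during segmentation, join neighbouring nuclei with CellProfiler's SplitOrMergeObjects, and filter by cluster size. Tune it to capture syncytia you have marked manually, including dark ones, while leaving equally dense uninfected monolayers nearly empty. Check that antibody alone causes no clumping.

Then tabulate nuclei, GFP area, syncytium count and cluster area per imaged area. For each infection measure, neutralisation is 100 × (no antibody − sample) / (no antibody − uninfected), using that plate's control means. A good batch reduces both fluorescence and syncytia while preserving cells.

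Before the next run, do a time course with a death marker, and fix at or just before peak GFP.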